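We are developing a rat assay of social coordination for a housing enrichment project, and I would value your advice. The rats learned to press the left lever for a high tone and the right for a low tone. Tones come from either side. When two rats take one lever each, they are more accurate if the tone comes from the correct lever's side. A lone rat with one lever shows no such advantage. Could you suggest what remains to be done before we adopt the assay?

First find out whether a lone rat ever lets a tone pass. Yours were taught to press on every trial. Continuing that habit with one lever yields 50% on balanced compatible and incompatible trials, which makes any paired effect look social.

1. For each rat and condition, calculate the proportion of assigned tones and of other tones that drew a press. If both are near one, continue with training. If the rats already withhold selectively, skip to step 4.
2. Play tones centrally and reward both correct pressing and correct waiting. Prevent errors initially, then allow them.
3. Stretch the wait from one second to the whole window, advancing after two consecutive 40-trial blocks at 80% correct.
4. Collect solo and paired sessions, verify that pressing stays selective, and compare compatibility effects in a binomial mixed model.

An advantage in lone rats would show that the assay's signal needs no partner. Support for that outcome comes from limited primate work, and labs disagree, so check it in your rats. An advantage confined to pairs still calls for a matched nonsocial control, such as an automated lever.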